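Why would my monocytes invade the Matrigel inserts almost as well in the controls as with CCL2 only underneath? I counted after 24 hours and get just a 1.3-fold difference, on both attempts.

The likeliest reason is that 24 hours is too long. A small chemokine like CCL2 equilibrates across the insert within hours, after which random migration lets the controls catch up. Try counting at 4, 8 and 24 hours.

Other causes worth checking are these:

- Background migration may be high because of serum, growth factors in the Matrigel or activated cells. Use 0.5% BSA in both chambers, growth factor reduced Matrigel and endotoxin-free reagents.
- The barrier may be too leaky. Monocytes pass easily through patchy coatings and 8 µm pores, so use 5 µm pores and coat evenly with chilled tips.
- The CCL2 response may be weak. Monocytes lose CCR2 in culture, so use them on the day of isolation, and test a fresh aliquot at 10, 30 and 100 ng/mL.

The quickest way to separate these is to run uncoated 5 µm inserts for two hours alongside the time course, with no CCL2, CCL2 below and CCL2 on both sides. A clear response to the gradient there points to your timing or gel, while no response points to the cells or chemokine. Count both the membrane underside and the lower well, including adherent cells, or you may miss the responders.

If the difference stays small, switch to collagen I and track cells in a chemotaxis slide, unless you specifically need to measure basement membrane invasion.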